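Toxicologists using kidney chips tend to assume that damaged cells will release the injury marker KIM-1, especially when a control toxicant makes them do so. But the marker must be both made and shed, and some compounds kill without raising it, possibly by reducing shedding.

Microbiologists can be misled by plaques, the holes that phages make in a bacterial lawn. Producing progeny is not enough, since infection must also spread through the agar. Both assays add a hurdle that true positives may not clear.

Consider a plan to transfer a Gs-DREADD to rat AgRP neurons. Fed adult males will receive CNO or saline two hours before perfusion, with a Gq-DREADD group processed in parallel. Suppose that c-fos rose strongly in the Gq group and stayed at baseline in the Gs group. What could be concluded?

The marker is indirect, and its control works by another route, so a real response could pass unrecorded. Gq corresponds to the control toxicant, and Fos induction to shedding or spread. The result would show that the stain works, but calling the Gs receptor inactive could be wrong.

In mouse AgRP neurons, Gs raises phosphorylated CREB (pCREB) without detectable c-fos, for unknown reasons, while Gq does the opposite. Rats may behave similarly, but this needs checking. Report activation as undetermined and pilot both markers, adding receptor-free rats given CNO. If the percentage of AgRP cells with pCREB rises above both controls, base validation and group sizes on pCREB.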